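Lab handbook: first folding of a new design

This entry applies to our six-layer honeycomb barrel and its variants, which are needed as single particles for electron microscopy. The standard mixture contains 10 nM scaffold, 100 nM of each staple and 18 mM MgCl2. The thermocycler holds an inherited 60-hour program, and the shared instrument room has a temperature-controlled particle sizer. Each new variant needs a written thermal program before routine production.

Anneal only where the barrel folds. Even multilayer origami can finish in 1–4 hours, and further warmth appears mainly to make finished particles stick together.

1. Load about 20 µL of mixture into the sizer and record static scattering intensity. Free staples scatter little, so folding gives a clear rise.
2. Denature at 67 °C, then descend 1 °C every 30 minutes. Faster cooling places the window too low, and a melting curve places it too high.
3. Mark the steps with large rises, discounting early bubble spikes. Look above 60 °C too, because complexity does not imply low-temperature folding.
4. Assign 10–30 minutes to steps that plateau quickly and about an hour to those still climbing, so that folding can finish.
5. Program 15 minutes at 67 °C, those steps, and a quick drop to 4 °C. A slow tail gives multimers time to form.
6. Run an agarose gel and image the extracted leading band, since aggregates also scatter.

Support for short programs is qualitative and covers few designs, so never skip the last step.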